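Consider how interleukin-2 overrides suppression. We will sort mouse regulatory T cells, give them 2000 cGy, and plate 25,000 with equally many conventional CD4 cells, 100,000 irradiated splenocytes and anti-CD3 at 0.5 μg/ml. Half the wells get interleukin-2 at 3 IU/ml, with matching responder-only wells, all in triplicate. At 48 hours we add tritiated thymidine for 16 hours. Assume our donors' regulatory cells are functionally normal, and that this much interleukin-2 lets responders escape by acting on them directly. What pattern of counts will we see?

We expect high counts from responders alone and much lower counts when regulatory cells are added, plausibly a fall of well over half at this one-to-one ratio. With interleukin-2, the cocultures should climb towards their matching responder-only wells, which may themselves rise somewhat. Nearly all the thymidine goes into responders, since the other cells have been irradiated.

Could irradiation also disable the regulatory cells, so that we mistake their failure for rescue? It would have to remove their activity early in the culture, when they restrain the responders' own interleukin-2 production. But suppression does not require them to divide, and 2000 cGy generally leaves it working in an assay this short. Moreover, the same irradiated cells go into wells with and without interleukin-2. Any damage would weaken suppression in both, and we would see it as high coculture counts without the cytokine.

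So our first reading holds. We will see low counts in cocultures without interleukin-2 and high counts in the other three conditions, with suppression largely lost where interleukin-2 is supplied.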